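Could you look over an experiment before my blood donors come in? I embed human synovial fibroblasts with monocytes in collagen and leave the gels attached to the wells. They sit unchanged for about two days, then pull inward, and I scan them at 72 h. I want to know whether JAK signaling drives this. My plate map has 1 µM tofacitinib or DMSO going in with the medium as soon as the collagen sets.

Add gels that stay drug-free until 24 h, then spike tofacitinib into their existing medium to 1 µM. Make these your primary comparison against vehicle. In such co-cultures, a day-0 dose can leave contraction intact while a day-1 dose largely prevents it, so your layout risks a false negative. The reason is unknown, so redosing from the start may not substitute. Keep your early arm, match DMSO at both times, and compare 72 h areas within donors. Evidence for 24 h is limited, and TGF-β receptor blockade works early instead, so test timing for each inhibitor.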